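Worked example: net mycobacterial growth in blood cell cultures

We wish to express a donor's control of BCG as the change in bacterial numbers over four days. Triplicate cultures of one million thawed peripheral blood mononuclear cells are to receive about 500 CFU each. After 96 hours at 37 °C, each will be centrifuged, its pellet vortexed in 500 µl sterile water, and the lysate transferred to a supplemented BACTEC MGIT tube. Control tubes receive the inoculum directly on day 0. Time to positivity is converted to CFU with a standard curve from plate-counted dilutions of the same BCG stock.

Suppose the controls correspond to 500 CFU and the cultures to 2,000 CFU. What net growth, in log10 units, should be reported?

Let's start with the rates. Going from 500 to 2,000 CFU means two net doublings in 96 hours, or one every 48 hours. BCG doubles roughly daily in good broth, which would give about 8,000 CFU, so our figure is reasonable for bacteria adapting to culture among immune cells. With one bacterium per 2,000 cells, and very roughly 100,000 monocytes present, uptake capacity is nowhere near saturated, and a few thousand bacilli won't exhaust the medium.

Next we should consider recovery, since the cultures are pelleted and lysed while the controls go straight into MGIT tubes. A proper hard spin collects free and cell-associated bacilli, and we transfer the whole lysate, so even bacteria in incompletely lysed cells reach the broth. Losing 20% would cost about 0.1 log, whereas we would have to lose half to miss a whole doubling. With careful removal of the supernatant, the smaller loss is more likely.

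We might also wonder whether bacteria from the cultures start growing in MGIT at a different time from the stock used for the curve. A twofold error needs a shift of about one doubling time, or roughly a day. Brief exposure to water does little to mycobacteria, and the lysed blood cells won't keep consuming oxygen or killing bacteria over the days needed for detection. Some difference in lag is possible, which is why we regard the values as CFU equivalents, but nothing here suggests a large one.

So we calculate log10(2,000) minus log10(500), which is 3.30 minus 2.70. We report net growth of 0.60 log10 over 96 hours, a fourfold increase, equivalent to about 0.15 log10 per day.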